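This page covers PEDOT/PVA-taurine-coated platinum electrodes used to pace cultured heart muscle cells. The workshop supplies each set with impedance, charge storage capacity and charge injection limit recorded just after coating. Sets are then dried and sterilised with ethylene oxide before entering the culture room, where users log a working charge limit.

Log an injection limit measured after sterilisation, because processing probably lowers the workshop's value.

1. Aerate and fully rehydrate the set so that it matches its working condition.
2. Repeat the workshop's balanced biphasic pulse test, since storage capacity can initially hide the decline.
3. Find the current giving −0.6 V against Ag/AgCl at the cathodic phase's end, subtracting access voltage to exclude resistive drop.
4. Record current × phase width ÷ geometric area for every set, because evidence is too limited for a standard correction.
5. Confirm polarisation in culture, where conditions differ.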